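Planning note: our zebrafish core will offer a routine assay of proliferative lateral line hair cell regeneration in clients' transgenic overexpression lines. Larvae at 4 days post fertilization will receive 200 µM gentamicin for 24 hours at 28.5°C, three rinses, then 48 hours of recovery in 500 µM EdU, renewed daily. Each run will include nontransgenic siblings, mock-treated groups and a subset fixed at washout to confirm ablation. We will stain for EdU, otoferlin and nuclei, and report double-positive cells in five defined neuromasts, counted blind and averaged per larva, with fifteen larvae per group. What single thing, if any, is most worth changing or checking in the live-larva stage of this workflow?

We want the double-positive count to represent hair cells produced by division after injury, so we need both effective killing and label present when the precursors replicate. Incomplete ablation is a small concern, because a day in 200 µM gentamicin is a strong treatment and our washout subset checks it. Normal neuromast growth also produces labeled hair cells, but the mock groups measure that. General toxicity from either compound should be apparent in the sibling groups, and daily renewal makes EdU depletion unlikely.

Now we can draw the timeline. Gentamicin goes in at hour zero, and although some of its killing is delayed, many hair cells die within the first few hours at this dose. Supporting cells respond without waiting for washout, with much of the first wave of DNA synthesis occurring within roughly a day of injury. Our EdU arrives only at hour 24. A precursor that finishes its last S phase before then can divide into two new hair cells, both otoferlin-positive and EdU-negative, and we would count neither.

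If we lost the same fraction in every group, sibling comparisons might survive. But our clients' transgenes may well alter the timing of proliferation. A line that responds early would complete more divisions before labeling and could appear to regenerate poorly, while a delayed line could appear enhanced. The washout subset would not reliably warn us, since precursors and newly born cells may not yet express otoferlin.

We could shorten the injury by switching to neomycin, but immature hair cells at 4 days are relatively resistant to brief exposure, so we would have to re-establish ablation. Labeling earlier closes the gap while preserving our injury model, at the cost of another day of EdU exposure.

As written, we run a substantial risk of undercounting regeneration in a genotype-dependent way. We should add EdU when the gentamicin goes in and keep it through recovery, with matching timing in the mock groups, confirming on the first run that siblings tolerate the full 72 hours.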